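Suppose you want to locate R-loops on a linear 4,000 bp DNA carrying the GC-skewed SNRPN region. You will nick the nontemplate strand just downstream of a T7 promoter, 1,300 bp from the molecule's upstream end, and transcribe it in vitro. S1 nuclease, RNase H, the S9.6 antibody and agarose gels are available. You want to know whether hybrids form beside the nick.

**1. Which reactions should you run, and why is S1 with and without RNase H insufficient?**

That pair of lanes is normally read on the assumption that removing RNA closes the duplex. Here the hybrid protects the template opposite an already broken strand. Removing it while S1 is present increases cleavage, which is easily mistaken for a failed control.

Check that nicking is efficient, then titrate S1 until it hardly cuts nicked, untranscribed DNA. Make four samples by crossing nicked or unnicked DNA with transcription or none. Divide each among buffer, RNase H, S1 and both enzymes added simultaneously, for sixteen reactions.

**2. What should the gel show?**

For length L, nick position n and hybrid extent h, expect a sharp band at n and a smear near L − n − h. The band here is 1,300 bp. With h roughly 100–200 nucleotides, the smear lies near 2,500–2,600 bp, well clear of it.

These products are strong only in nicked, transcribed DNA given both enzymes. S1 alone mainly clears the slowly migrating R-loop material, and unnicked or untranscribed DNA is barely cut.

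**3. Can RNase H still serve as a negative control?**

First confirm that it abolishes the S9.6 supershift. That establishes hybrid removal, but forks and blobs remain visible by atomic force microscopy on nicked DNA even when nearly all bisulfite footprints have gone. The forks are likely hairpins in the displaced strand that resist reannealing. The cleavage itself could also come from S1 consuming the free flap.

Next, compare simultaneous digestion with RNase H followed by S1 after several delays. If only simultaneous treatment cuts, try finishing RNase H digestion first for your negative control. Read the band and smear in the simultaneous lane as evidence for a hybrid beside the nick.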